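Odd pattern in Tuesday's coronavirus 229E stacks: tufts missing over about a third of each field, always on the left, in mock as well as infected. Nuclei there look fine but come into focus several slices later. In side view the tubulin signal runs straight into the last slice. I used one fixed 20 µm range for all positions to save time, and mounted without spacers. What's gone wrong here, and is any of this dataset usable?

Your stacks almost certainly stop short of the tufts on the left because the sample is tilted relative to the focal plane. The nuclei come into focus later there, so the apical surface does too, and the tubulin running into the last slice confirms the clipping. With epithelium plus cilia often exceeding 20 µm, you had no margin. Since the mocks match, this isn't evidence of 229E damage.

The same slope in every field suggests that the slide or stage insert isn't seated level. The next candidate is a sloping membrane or wedged coverslip. Return to one affected field and extend the stack by 15 to 20 µm, which should bring back the tufts. Then rotate the slide 180 degrees. If the deep side stays on the left of the image, reseat and level the holder, and if it swaps, the mount is responsible. Omitting spacers can also squash cilia, but remount only if they still look flattened in complete stacks.

For reimaging, set limits at each position using the highest and lowest corners, with about 5 µm spare at both ends, or use a generous 50 to 60 µm range. Steps of 0.5 µm are enough for scoring tufts. Next time, cut the membrane clear of its plastic rim and mount it flat, cells facing a No. 1.5 coverslip, with a spacer of about 120 µm. Check one side view before starting the batch.

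Part of Tuesday's dataset is usable. Keep regions where the side view shows dark space above the tufts, apply the same cropping rule blind to mock and infected, and check that enough cells remain. Nuclear counts are fine wherever the nuclei are fully captured. Don't score ciliation, infected cell identity or total viral signal in the clipped regions, since apical antigen may be missing too. If the slides have been kept cold and dark, reimaging should recover the lot without a new infection.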